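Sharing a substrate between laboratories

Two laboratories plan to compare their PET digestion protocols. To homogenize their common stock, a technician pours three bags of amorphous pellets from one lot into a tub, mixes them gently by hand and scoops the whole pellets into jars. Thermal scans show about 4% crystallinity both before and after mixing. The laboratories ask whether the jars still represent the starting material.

Such figures come from subtracting the heat released in cold crystallization from the heat absorbed in melting, then dividing by 140 J/g. They do not distinguish mobile amorphous PET from its less degradable rigid counterpart. Grinding can convert the first into the second at unchanged crystallinity, which is why powders need their glass-transition step height checked as well. Here, homogenizing meant only stirring intact pellets by hand, with no fracture or appreciable heating. The agreement in crystallinity can therefore be taken at face value, and the jars distributed.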